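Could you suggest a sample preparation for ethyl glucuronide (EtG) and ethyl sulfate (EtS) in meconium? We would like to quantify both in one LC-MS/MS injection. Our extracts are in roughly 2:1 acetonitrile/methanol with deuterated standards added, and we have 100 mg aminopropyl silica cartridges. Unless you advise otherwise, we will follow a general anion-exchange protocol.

EtG and meconium impurities stay on aminopropyl silica when ammonia is applied in acetonitrile, whereas EtS elutes. The usual methanolic ammonia releases them all. My plan exploits that difference, then separates the impurities from EtG with increasing acid.

Use freshly prepared liquids, 1 mL for each conditioning, wash and elution.

Condition with methanol and then 1% aqueous formic acid. Load, rinse with methanol and vacuum-dry for 3 minutes. Recover EtS with **5:95 ammonium hydroxide (25% stock)/acetonitrile**.

Only afterwards, flush the impurities away with **1% formic acid in methanol**, followed by methanol alone. Repeat the drying, change vials and recover EtG with **3% formic acid in methanol**.

For your single injection, first take each fraction to dryness under nitrogen at 50 °C, then merge them in 100 µL of 0.1% aqueous formic acid. Earlier merging generates ammonium formate, which reduces sensitivity. Quantify against matrix-matched standards.

Performance on other brands is unconfirmed, so begin by analyzing all fractions from spiked meconium. Should the 1% wash carry EtG, lower its concentration or volume.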